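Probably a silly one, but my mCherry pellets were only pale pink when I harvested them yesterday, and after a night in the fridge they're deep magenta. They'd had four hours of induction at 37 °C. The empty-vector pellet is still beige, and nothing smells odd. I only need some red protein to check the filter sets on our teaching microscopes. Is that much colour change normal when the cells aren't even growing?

Yes, that's completely normal. mCherry is colourless when first made, and its chromophore then forms through a reaction that needs oxygen but no cell growth. After four hours of strong induction in a dense, oxygen-poor culture, much of the protein hadn't matured yet, and it caught up overnight. Deep magenta means you have plenty of properly folded protein.

For checking filter sets, you don't need to purify it. Resuspend a pinhead of pellet in about 100 µL of PBS, put 2 to 3 µL under a coverslip, and make a matching empty-vector slide as your negative control. mCherry excites best at about 587 nm and emits at about 610 nm, so it should be bright with an mCherry or Texas Red set, somewhat dimmer with TRITC, and essentially dark with DAPI or a bandpass GFP set. Focus in brightfield or phase first, so you don't mistake an out-of-focus slide for a bad filter.

If you'd prefer an even red field, lyse some cells with B-PER or lysozyme and a few freeze-thaw cycles, spin, and use a drop of the pink supernatant. The pellet will keep for several days in the fridge, and small aliquots frozen at −20 °C in the dark will cover future classes.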